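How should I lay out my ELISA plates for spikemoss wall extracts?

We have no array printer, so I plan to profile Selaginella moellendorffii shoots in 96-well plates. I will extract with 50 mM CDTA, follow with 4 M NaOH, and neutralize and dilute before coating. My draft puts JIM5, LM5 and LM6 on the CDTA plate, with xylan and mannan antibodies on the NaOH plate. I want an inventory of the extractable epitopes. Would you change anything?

Add JIM5, LM5 and LM6 to the NaOH plate. In this spikemoss, the bulk of the homogalacturonan, galactan and arabinan signal can turn up in the alkali fraction. Your wells can only display what the solvent brought out, so an ELISA faces the same problem as an array. Your draft could make all three epitopes look minor.

You might expect JIM5 to be useless once NaOH has stripped off the methyl esters, but it still binds in this plant's alkali extract. I would try a row of LM19 next to it to check for unesterified homogalacturonan that JIM5 misses. If only LM19 binds, use it for that fraction.

Coat a dilution series of each extract, read below saturation, and express the readings per equal mass of starting wall. Even then, a faint well does not show that the polymer is absent, because much of the pectin can stay in the pellet.

Your xylan and mannan antibodies can remain where they are, since NaOH gives almost all the hemicellulose signal in this species. Run the pectin antibodies on both plates.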